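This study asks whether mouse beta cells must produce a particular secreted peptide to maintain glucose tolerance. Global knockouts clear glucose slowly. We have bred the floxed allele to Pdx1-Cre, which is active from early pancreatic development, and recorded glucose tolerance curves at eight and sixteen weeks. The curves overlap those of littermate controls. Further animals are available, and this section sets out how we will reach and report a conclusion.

Conditional knockout tissue can be a mixture of null cells and cells with working alleles, however early Cre appears. Those cells may supply the peptide to the whole islet, so an established driver can miss an effect that a later one detects.

We will first quantify floxed exon loss in sorted beta cells at both ages. For a deleted allele fraction p, we will report the null cell fraction as between max(0, 2p − 1) and p. Reporter labeling will not substitute for this measurement. Partial deletion will prompt a flox/null cross.

We will repeat the experiment with the later-acting Ins1-Cre, including Cre-only controls for both lines, and report the area under the glucose curve and the fraction of mice affected. Disagreement will prompt comparison of deletion efficiencies and expression domains.

Until timely, near-complete loss is verified, preferably with both drivers agreeing, we will state only that this genotype showed no detectable intolerance at these ages and that a beta cell requirement is not excluded. Because evidence from other laboratories is mixed, readers should check deletion in their own crosses.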